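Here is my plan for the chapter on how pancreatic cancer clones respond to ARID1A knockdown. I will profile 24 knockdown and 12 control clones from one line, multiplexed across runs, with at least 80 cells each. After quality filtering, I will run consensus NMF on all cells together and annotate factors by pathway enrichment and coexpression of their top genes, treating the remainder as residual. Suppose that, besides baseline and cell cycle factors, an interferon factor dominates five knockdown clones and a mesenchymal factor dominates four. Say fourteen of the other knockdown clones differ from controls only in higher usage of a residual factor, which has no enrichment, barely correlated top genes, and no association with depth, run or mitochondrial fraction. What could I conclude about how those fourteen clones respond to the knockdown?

Fourteen separate clones shifting the same way relative to twelve controls is a pattern that needs explaining, whatever the factor is called. Shallow libraries, batch effects and dying cells are the usual sources of an unannotated factor, but yours does not track depth, run or mitochondrial fraction, and the clones were multiplexed. Ordinary clonal variation should appear in the controls too. Provided the difference holds with clones as the replicates, it is associated with the knockdown.

What does higher usage mean, though? NMF has to approximate every cell from a few shared patterns, and usage is the weight each pattern receives. A factor can gain weight because its genes rise together, as you would expect for interferon targets. It can also gain weight because cells stray from the baseline in different directions, and a diffuse factor is the best available fit. If each cell misexpressed a different handful of genes, you could get barely correlated top genes and no pathway enrichment. That is biologically plausible after depleting a chromatin remodelling subunit that helps maintain enhancer activity.

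Your annotation rules recognise only coordinated responses, so they would discard this one by construction. You would describe nine responding clones and call fourteen unresponsive, when the commonest effect of the knockdown might be looser control of expression. Yet the factor alone cannot establish that. A small, uniform shift in many weakly expressed genes could also look uncorrelated, because counting noise swamps their covariation.

The existing counts can separate these readings. Compare cell-to-cell variability within each clone against controls, matching depth, mean expression and cell cycle phase, and also compare summed expression profiles between clones. Looser control predicts excess scatter among cells of one clone, whereas a uniform response predicts shifted means with ordinary scatter.

For now, I would write that these fourteen clones show a knockdown-associated change that does not resolve into a recognisable coordinated program. I am fairly sure you should not call them nonresponders, but increased transcriptional variability remains a hypothesis until those comparisons are done.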